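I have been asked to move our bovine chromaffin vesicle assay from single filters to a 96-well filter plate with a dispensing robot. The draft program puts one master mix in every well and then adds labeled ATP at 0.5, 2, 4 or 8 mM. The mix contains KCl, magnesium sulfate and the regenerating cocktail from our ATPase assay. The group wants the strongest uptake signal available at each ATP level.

One mix cannot give me that. These are still pump-driven vesicles, so their preferred chloride concentration will increase with ATP. A level suited to my top wells would inhibit the bottom ones. KCl needs its own dispensing step.

I will cross the four ATP levels with 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, topping up with potassium gluconate. Pairing every well with a concanamycin blank takes 72 wells, so replicates go on separate plates. From the corrected peaks I can fit optimal chloride = a + b × [ATP] and let the robot interpolate between 0.5 and 8 mM. The relationship is only roughly linear, so I should check an intermediate point.

The sulfate must go, since a few millimolar halves uptake, as does phosphate. I will use magnesium acetate. That cocktail probably contains phosphoenolpyruvate, a far stronger inhibitor, so I will substitute creatine phosphate and creatine kinase.

If the high chloride wells go flat, I should not blame the voltage. Parallel oxonol V readings should show it largely preserved.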